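A baseline obtained through a probe is a baseline under that probe's influence. I keep meeting this in my reading.

In rat cortex, recording from certain sending neurons gradually boosts their transmission, with no drug added. Possibly the pipette solution dilutes a calcium buffer. The supposedly untreated synapse is already changing, enough to conceal a drug's inhibition.

In fly anatomy, a line that genetically marks neurons seems able to leave their branches undersized. Toxicity is suspected but untested. Other cells marked by that line share the exposure, so normal shape has to be established with another line or electron microscopy.

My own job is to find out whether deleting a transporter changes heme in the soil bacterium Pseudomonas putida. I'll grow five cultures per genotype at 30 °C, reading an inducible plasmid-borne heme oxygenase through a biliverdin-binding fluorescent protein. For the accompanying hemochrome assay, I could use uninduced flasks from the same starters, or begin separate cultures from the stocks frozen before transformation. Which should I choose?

Shared starters are attractive, but then everything I measure would contain a reporter capable of draining the pool it reports. Any effect it had would be built into all my comparisons. Uninduced flasks would be my drug-free recording, with the pipette still attached. The fly remedy needs care in translation too: a second technique helps only if I apply it to cells without the construct.

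In P. aeruginosa, this sensor can turn a mutant's relative heme excess into a deficit even without inducer, possibly through promoter leakage. For P. putida that is only a suspicion, and I can't predict a direction. Still, I could end up crediting the deletion with the construct's effect.

I'll use the earlier stocks, since I can't equate uninduced with sensor-free. I'll grow them alongside induced and uninduced cultures, with the same medium, heme supply and harvest time, and compare mutant-to-wild-type ratios of heme per unit biomass. If the construct is harmless to the comparison, the ratios should agree. Either way, I'll report the plasmid-free ratio as the deletion's effect.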